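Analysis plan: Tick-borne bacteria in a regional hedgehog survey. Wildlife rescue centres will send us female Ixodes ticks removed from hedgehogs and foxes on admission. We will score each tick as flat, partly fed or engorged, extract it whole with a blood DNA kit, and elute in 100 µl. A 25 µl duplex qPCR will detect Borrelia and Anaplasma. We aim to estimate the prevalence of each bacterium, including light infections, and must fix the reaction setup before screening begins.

We will test 2 µl of undiluted extract per reaction, in duplicate, and validate that volume before reporting prevalence. This applies to flat ticks too.

Loading 5–10 µl would seem more sensitive, but ticks taken from hosts can yield inhibitory extracts at any feeding stage, despite blood kit purification. Affected reactions tend to fail outright while others have normal Cq values, and one target can fail while its partner amplifies. Infected ticks would then be scored as negative without warning.

Validation will proceed as follows.

1. We will select 40–50 test-negative extracts covering both hosts and all feeding stages. Unfed colony ticks will not be substituted, because they may tolerate volumes that these samples do not.
2. We will add both targets to the master mix at 10,000 copies each per reaction.
3. We will run each extract at 2, 5 and 10 µl beside a spike-only control.
4. We will count complete failures separately for each target and volume. We will also inspect Cq values, but the count decides acceptance.
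5. We will accept only a volume with no failures, going below 2 µl if necessary. Zero failures among n extracts gives an upper 95% limit of about 3/n, or 6% for 50.
6. We will retest any negative obtained at a larger volume using the accepted volume, and then calculate prevalence.

For N copies in an eluate of volume V, testing a total volume v detects at best a fraction 1 − exp(−Nv/V). At 100 copies in 100 µl, this is 86% for one 2 µl well and 98% for duplicates. We will add replicates if lighter infections must be detected.

Spike failure rates will not serve as correction factors, because selecting negatives enriches for inhibition. The evidence for 2 µl is narrow and findings vary among laboratories, so our own validation will settle the choice.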